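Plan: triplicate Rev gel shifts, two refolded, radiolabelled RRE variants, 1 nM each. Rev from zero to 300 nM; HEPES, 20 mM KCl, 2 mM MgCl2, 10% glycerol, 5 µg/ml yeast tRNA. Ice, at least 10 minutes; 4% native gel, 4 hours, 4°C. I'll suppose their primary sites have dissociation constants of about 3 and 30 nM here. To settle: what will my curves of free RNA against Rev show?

Rev binds its primary site on the RRE first, and further copies then assemble along the RNA, giving a ladder of slower bands. An RNA leaves the free band at the first binding event, however many Rev molecules follow. Loss of free RNA therefore mainly reports that first step, with fraction free approximately Kd/(Kd + free Rev).

Rev is arginine-rich, so could it shift RNA just by sticking to it in 20 mM KCl? To change these curves, nonspecific binding would have to capture otherwise free RRE at a few to a few tens of nanomolar Rev, in competition with the primary site. But 5 µg/ml tRNA is roughly 200 nM, or about sixty times the probe by mass, so it should absorb most indiscriminate binding, and the assumed constants already apply to this buffer. Any extra sticking is most likely near the top of the titration, where it would mostly add Rev to RNA that has already shifted. It could smear the upper bands, but should barely move the midpoints.

Rough expected values, allowing for the 1 nM probe, are as follows.

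| Total Rev (nM) | Free RNA, Kd 3 nM | Free RNA, Kd 30 nM |
|---|---|---|
| 0 | 100% | 100% |
| 3 | 54% | 91% |
| 10 | 25% | 75% |
| 30 | 9% | 50% |
| 100 | 3% | 23% |
| 300 | 1% | 9% |

Cooperative assembly may make the real curves somewhat steeper. I will quantify the free band as a fraction of total lane counts and fit each replicate with the quadratic binding equation.

On a logarithmic Rev axis, I should see two falling sigmoid curves, with midpoints near 3.5 and 30 nM. That roughly tenfold separation reflects the primary-site affinities and should be easy to resolve in triplicate.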